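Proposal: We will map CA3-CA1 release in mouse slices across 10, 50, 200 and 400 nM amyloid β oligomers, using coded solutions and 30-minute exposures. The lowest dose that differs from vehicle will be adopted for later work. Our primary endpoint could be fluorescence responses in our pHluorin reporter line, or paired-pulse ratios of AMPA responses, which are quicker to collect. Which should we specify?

Review: One endpoint relies on an intermediary that is itself being dosed. When a treatment recalibrates the gauge, real changes can vanish from the reading. Oligomers may do this by desensitizing AMPA receptors before stimulation, inflating a ratio that increased release would otherwise lower. Since low doses can enhance release and high ones suppress it, you might overlook 10 nM and adopt a dose with the opposite action. The mechanism lacks replication, and labs disagree about desensitization's normal effect on the ratio, so verify it here.

Specify pHluorin, because an unchanged ratio cannot establish that a dose leaves release alone. Keep the ratio as supporting evidence, with desensitization blocked by 100 µM cyclothiazide for equal times in oligomer and vehicle slices. Include time-matched slices without cyclothiazide to separate its own action from drift.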